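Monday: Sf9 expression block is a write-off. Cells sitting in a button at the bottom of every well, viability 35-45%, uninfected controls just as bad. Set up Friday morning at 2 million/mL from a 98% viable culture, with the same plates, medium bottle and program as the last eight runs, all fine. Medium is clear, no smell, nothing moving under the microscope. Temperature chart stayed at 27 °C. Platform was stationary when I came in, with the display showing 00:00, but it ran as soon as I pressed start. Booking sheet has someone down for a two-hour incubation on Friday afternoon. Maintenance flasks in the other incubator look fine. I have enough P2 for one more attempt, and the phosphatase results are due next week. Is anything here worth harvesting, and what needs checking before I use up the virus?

Nothing is worth harvesting. Most likely Friday's two-hour timer stopped the shaker, and my cells settled and suffocated before expressing anything. The P2 isn't implicated, since uninfected controls died too.

Before using it, I need to:

1. Ask Friday's user about the timer, then set continuous mode and recheck the speed. Pressing start may only have restarted the countdown.
2. Run a dummy block overnight, after checking that shaking resumes when the door closes. If it stops, I'll use the other incubator, in small flasks if virus allows.
3. Split cells today so they're in log phase and above 95% viable tomorrow.

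Infecting Tuesday gives a Friday harvest, in time for next week. I'll book and label the shaker, check it each evening, and keep a few microliters of each P2 for reamplification.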